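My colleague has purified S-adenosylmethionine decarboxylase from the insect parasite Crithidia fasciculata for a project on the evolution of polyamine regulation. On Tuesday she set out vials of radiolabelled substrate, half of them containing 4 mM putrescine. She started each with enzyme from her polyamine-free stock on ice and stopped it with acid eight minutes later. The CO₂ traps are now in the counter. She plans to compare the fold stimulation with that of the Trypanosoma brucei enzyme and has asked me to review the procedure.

The main weakness is that her enzyme first met putrescine when the assay began. The T. brucei enzyme appears to respond slowly even to millimolar putrescine. It reportedly reaches maximal stimulation after two hours at 37°C, with basal activity unaffected. If hers behaves similarly, eight minutes would catch only the early part of activation, and she could mistake a timing effect for a species difference. Whether it does behave similarly needs testing, so I recommend the following repeat.

1. Dilute the protein without substrate. A reasonable starting buffer is 50 mM HEPES at pH 7.2, 50 mM NaCl, 4 mM DTT, 0.25 mg/mL albumin and 0.005% Nonidet P-40. Choose a concentration that gives counts well above background.

2. Include the T. brucei enzyme alone, at 20–40 µM, as a reference. Expect its kcat/Km to rise roughly twentyfold. Its wild-type complex with prozyme responds too little to be a useful control.

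3. Split each protein, giving one portion 4 mM putrescine and the other buffer. Cap and warm both. Give the reference two hours at 37°C, and sample the Crithidia pair after 0, 30, 60, 120 and 180 minutes at its assay temperature.

4. Start each short assay with a little prewarmed labelled substrate, keeping putrescine constant. Seal at once with the trap fitted, and add acid while product formation is still linear.

5. Subtract blanks and plot both rates against waiting time. If the stimulated rate rises exponentially from v₀ to a plateau v∞, fit v(t) = v∞ − (v∞ − v₀)exp(−kt). A wait of 3/k delivers 95% of the increase.

6. Divide the plateau rate by the matching putrescine-free rate, or compare kcat/Km values if substrate is titrated.

Her own curves should set the final procedure. If activation is immediate, she can drop the wait. If basal activity decays, she should shorten it, because a shrinking denominator exaggerates stimulation.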